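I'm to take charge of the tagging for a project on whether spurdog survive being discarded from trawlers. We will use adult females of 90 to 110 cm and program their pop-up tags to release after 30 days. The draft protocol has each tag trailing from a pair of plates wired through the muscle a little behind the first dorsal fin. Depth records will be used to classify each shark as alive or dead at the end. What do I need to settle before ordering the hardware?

My first question is whether the attachment will outlast the observation period. I know that wires in the muscle behind a spurdog's fin can gradually come out through the tissue, and that most tags fitted there should be expected to detach after roughly six or seven months. If I were following large females for a year, I would mount the plates farther forward and run the front wire through the cartilage at the base of the first dorsal spine.

Our tags release on day 30, though. The rear site generally serves for up to about half a year, so we will have our survival records months before shedding becomes a concern. The draft's placement suits the job.

For each shark I'll order two plastic plates measuring 45 × 10 × 2 mm, with 3 mm silicone pads, 0.8 mm stainless steel wire and 1 mm braided nylon for the harness. I'll size the loop so that the tag just clears the fin, and wire the plates through the muscle as drafted.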